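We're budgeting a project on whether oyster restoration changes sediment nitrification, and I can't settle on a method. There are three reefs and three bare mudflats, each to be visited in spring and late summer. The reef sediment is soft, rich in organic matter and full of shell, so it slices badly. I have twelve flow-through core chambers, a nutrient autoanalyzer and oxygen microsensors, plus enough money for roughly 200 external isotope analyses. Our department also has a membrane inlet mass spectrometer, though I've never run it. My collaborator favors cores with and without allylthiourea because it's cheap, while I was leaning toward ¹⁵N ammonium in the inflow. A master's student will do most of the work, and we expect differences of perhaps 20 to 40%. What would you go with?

I'd use intact flow-through cores, but put ¹⁵N nitrate in the inflow. Dilution of that label gives the newly made nitrate escaping the sediment, and isotope pairing on the membrane inlet instrument gives the part denitrified before it escapes. Their sum estimates nitrification without slicing.

Labeled ammonium would be diluted by an unknown amount of porewater ammonium, probably more on the reefs, biasing your comparison. Allylthiourea penetrates unevenly and inhibits archaea poorly, so its errors could rival your effect.

1. Take four cores per site, running one reef and one mudflat together with water-only blanks. That makes 48 cores in six runs.
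2. Incubate in the dark at field temperature, starting at 1 to 2 mL/min and adjusting to keep outflow oxygen above about 75% saturation.
3. Add 20 to 50 µM labeled nitrate and allow roughly 24 hours to reach steady state.
4. Send two outflow samples per core and four inflow or blank samples per run for nitrate isotopes. That uses 120 analyses, leaving 80 for a pilot, reruns and labeled ammonium, which reveals nitrate reduced to ammonium. Confirm that the lab accepts highly enriched samples.
5. Measure nutrients and N₂ masses 28, 29 and 30 in house, preserving gas samples with zinc chloride in vials without headspace.

Budget two months for the student's training and a pilot at three nitrate levels. Calculated denitrification of unlabeled nitrate should stay constant across them. If it doesn't, check equilibration and anammox. Ask whether the instrument has a copper furnace, since oxygen can distort the N₂ signals.

If the instrument proves impractical, spend the spare analyses on external N₂ measurements. Shaken slurries on the autoanalyzer are cheaper still, if potential rates would answer your question.

Your tightest limit is having three sites per habitat. With 20% variation among sites, you could reliably detect only a difference of around 60%. Pair each reef with a nearby flat, and add sites before adding cores.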